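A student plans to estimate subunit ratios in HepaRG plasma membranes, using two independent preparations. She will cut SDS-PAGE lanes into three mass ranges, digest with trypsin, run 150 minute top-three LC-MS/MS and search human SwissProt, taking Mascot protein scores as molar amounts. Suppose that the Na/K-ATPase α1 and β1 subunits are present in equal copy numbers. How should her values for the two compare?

A Mascot protein score is essentially a sum of the scores of matched peptide spectra. It rises with abundance, but also with the number of identifiable peptides that each molecule yields. Equal copy numbers would give similar scores only if the two subunits supplied similar numbers of good peptides.

The α1 subunit has about 1,020 residues and a mass near 112 kDa, while β1 has about 300 residues and a polypeptide mass of 35 kDa. At equal molarity, α1 thus supplies over three times as much sequence. Its ten transmembrane helices will be poorly covered, but that is too small a loss to cancel the difference, because its large cytoplasmic domains digest well. As a rough estimate, α1 offers 40–50 usable tryptic peptides and β1 only 10–15.

Glycosylation widens the gap. The β1 subunit carries three N-linked glycans, and the peptides bearing them will go unmatched in an ordinary search. It also runs as a diffuse band at roughly 45–60 kDa, so it may be divided between gel pieces or compete with a different set of abundant proteins. Top-three acquisition samples such mixtures incompletely, and missing a few peptides costs β1 proportionally more. A second preparation will reproduce these biases.

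Her α1 value should therefore be well above her β1 value, by roughly three- to tenfold, and β1 could be barely detected. Read as molar amounts, the scores would falsely suggest a large excess of α1 in a true 1:1 complex. Dividing summed peptide intensities by the number of observable peptides, after pooling gel pieces and ideally after PNGase F treatment, would give a better approximation. A defensible ratio requires calibrated isotope-labelled standards for several unglycosylated peptides from each subunit, with digestion checked for completeness.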